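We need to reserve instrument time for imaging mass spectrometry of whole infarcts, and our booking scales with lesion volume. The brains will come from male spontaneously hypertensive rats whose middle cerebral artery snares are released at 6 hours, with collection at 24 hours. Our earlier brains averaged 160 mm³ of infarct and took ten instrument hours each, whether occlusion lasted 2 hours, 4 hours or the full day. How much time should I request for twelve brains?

Request about 180 hours provisionally. The obvious figure of 120 assumes that infarcts cannot outgrow those from permanent occlusion. Yet matching volumes at early release times do not exclude harm from later reflow. For your model, allow a factor of about 1.5 at 6 hours, which means 240 mm³ and fifteen hours per brain. Support for that factor is slim and inconsistent between labs. Before committing, measure a few 6-hour brains with confirmed reflow alongside permanent ones, then multiply 120 hours by your own ratio.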